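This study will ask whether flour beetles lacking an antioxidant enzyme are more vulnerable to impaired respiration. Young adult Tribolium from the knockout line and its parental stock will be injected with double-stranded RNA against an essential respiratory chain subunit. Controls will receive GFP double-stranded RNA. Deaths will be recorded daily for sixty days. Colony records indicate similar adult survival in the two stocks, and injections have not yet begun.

The primary comparison should use a dose that only modestly reduces parental survival. A dose chosen for maximal silencing may overwhelm any protection the enzyme provides, killing both stocks on the same schedule and producing a false negative.

A pilot will inject serial dilutions into parental beetles at constant age and volume. Loss will be defined as 1 − (mean days alive after target RNA / mean days alive after an equal dose of GFP RNA), restricted to the sixty days. We will provisionally seek a loss near 15–20%. That figure is borrowed from limited evidence in nematodes, so a second partial dose will also be carried forward. Both will be fixed before genotypes are compared.

At each dose, we will compare treated stocks by log-rank test and report the difference in loss with its confidence interval. Transcript measurements will check that silencing is comparable.

Rapid, simultaneous death will be classed as inconclusive and prompt further dilution. If neither stock responds, the dose will be raised.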